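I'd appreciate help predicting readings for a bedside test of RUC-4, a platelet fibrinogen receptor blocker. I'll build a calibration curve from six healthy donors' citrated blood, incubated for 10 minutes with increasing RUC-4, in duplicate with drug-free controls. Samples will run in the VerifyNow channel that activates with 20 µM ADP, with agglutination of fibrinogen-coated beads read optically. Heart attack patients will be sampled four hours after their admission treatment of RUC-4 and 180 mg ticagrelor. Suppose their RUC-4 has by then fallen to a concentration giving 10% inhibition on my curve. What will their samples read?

The instrument sees light transmission rise as activated platelets pull fibrinogen-coated beads out of suspension. That requires both that ADP activates the platelets and that their fibrinogen receptors are free to bind. RUC-4 blocks the second step, and in your healthy donors it is the only inhibitor present. Your patients also have ticagrelor, which blocks the first step at P2Y12. The 20 µM ADP channel is designed to detect exactly that class of drug, and it cannot tell which step has failed.

Consider what a patient with no RUC-4 left would show. Four hours after 180 mg, ticagrelor is usually near its full effect, which on its own means roughly 70 to 90% inhibition in this channel. If the two effects combine about multiplicatively, 80% inhibition from ticagrelor becomes only 82% with your residual RUC-4. That difference is much smaller than the variation between patients.

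Ticagrelor absorption can be delayed during a heart attack, particularly after opioids, so some patients will retain more reactivity. For your curve to apply, though, its effect would have to be almost nil at four hours, which should be true of only a minority. A pretreatment baseline won't fix this, because both drugs take effect after it is drawn.

I would expect most samples to read as strongly inhibited, roughly 70% or more and often below 100 PRU, instead of 10%. Your curve would translate that into far more RUC-4 than is present and make it look long-acting. To follow RUC-4, use a channel activated through thrombin receptors, such as iso-TRAP, which largely bypasses P2Y12. Rebuild the curve there with the same anticoagulant as the patient samples, with and without added ticagrelor to measure any remaining interference, and check a subset against plasma RUC-4 concentrations.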